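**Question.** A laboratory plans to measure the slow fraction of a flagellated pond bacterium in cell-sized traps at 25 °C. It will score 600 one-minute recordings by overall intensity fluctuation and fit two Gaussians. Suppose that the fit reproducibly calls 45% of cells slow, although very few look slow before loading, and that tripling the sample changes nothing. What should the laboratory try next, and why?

**Model answer.** The method collapses each individual's history into one value and then treats clusters of values as types. If individuals have long episodes of different behaviour, those observed mostly during one episode are assigned to the corresponding type. The error is systematic, so a larger sample only makes the wrong figure more precise.

Here the episodes are the slow spells that motile bacteria undergo in tight traps, between periods of vigorous motion. The 45% probably includes many capable swimmers, and accepting it would exaggerate the slow subpopulation.

The laboratory should measure time spent slow separately from the number of cells that stay slow. It can begin with the same videos, computing the standard deviation of intensity in sliding 5-second windows and dividing by the empty-trap value. Low scorers should not be discarded beforehand with a nonmotile cutoff. If the pooled windows, weighted equally by cell, show two modes, the crossing of two weighted Gaussians supplies a threshold.

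Cells below it in more than about 90% of windows can provisionally be called persistently slow, those below it in under 10% persistently fast, and the others switching. Finally, the analysis should be repeated on shortened recordings. If the persistently slow fraction keeps dropping as duration increases, it is an upper bound, and longer videos are needed.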